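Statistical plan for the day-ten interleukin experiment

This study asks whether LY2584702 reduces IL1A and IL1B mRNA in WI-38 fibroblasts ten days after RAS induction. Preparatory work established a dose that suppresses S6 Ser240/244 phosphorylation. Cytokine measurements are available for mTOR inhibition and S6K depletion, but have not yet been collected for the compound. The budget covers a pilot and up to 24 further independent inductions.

Target effect. We will design for a 20% reduction, recognizing that there may be no detectable change. Our existing cytokine data will not set this target. In RAS-induced senescence, LY2584702 lowers these transcripts only slightly despite suppressing phospho-S6, while depletion of either kinase lowers them with the marker largely intact. A successful blot thus gives no reason to expect the response seen with depletion or mTOR inhibition. The target is a judgment based on evidence from a single fibroblast model, and our pilot will check its plausibility in WI-38 cells.

Scale and variance. A reduction r corresponds to δ = −log2(1 − r) cycles, so δ is 0.32. Every pilot induction will supply a vehicle culture and a drug culture. We will normalize Ct values to reference genes and estimate s, the standard deviation of the within-induction ΔCt differences.

Sample size. We will require 9.5(s/δ)² + 3 pairs, rounded up, using the noisier gene. This provides about 80% power at two-sided α = 0.025 per gene. A hypothetical s of 0.45 requires 22 pairs, whereas assuming a halving would suggest only five. If the requirement exceeds 24, our stated aim will become the exclusion of a large effect, defined as a reduction of 40% or more.

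Treatments and checks. Cultures will receive 2 µM LY2584702, renewed every second day. Positive controls will be 25 nM Torin1 on the same schedule and combined S6K1/2 knockdown with its own control siRNA. Cultures given LY2584702 must show reduced phospho-S6, retained phospho-4EBP1 and continued arrest by EdU labeling.

Analysis. Each gene will undergo a paired t test. We will transform the mean drug-minus-vehicle difference d and its 97.5% confidence limits using 1 − 2^(−d).

Interpretation. Provided the controls respond, we will accept a small effect as a credible result for this compound. We will not infer that S6K is unnecessary.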